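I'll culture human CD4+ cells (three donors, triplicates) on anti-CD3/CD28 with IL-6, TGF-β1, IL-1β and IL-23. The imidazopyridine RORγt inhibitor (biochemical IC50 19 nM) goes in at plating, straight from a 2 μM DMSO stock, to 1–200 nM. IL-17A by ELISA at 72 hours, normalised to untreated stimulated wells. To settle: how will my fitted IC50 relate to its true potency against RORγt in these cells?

IL-17A will fall if the cells die or divide less, so could toxicity mimic inhibition? The compound itself is unlikely to be generally toxic at 200 nM or below, but the solvent is another matter. Reaching 200 nM from a 2 μM stock is a tenfold dilution, giving 10% DMSO. Likewise, 100 nM brings 5%, 20 nM brings 1%, and 1 nM brings 0.05%.

Over 72 hours, primary T cells start losing proliferation and cytokine output at roughly 0.5–1% DMSO, and 5–10% will kill most of them. Solvent suppression therefore begins around the biochemical IC50, while cellular potency is usually weaker because of protein binding and limited entry. Untreated controls contain no DMSO, so all that loss gets credited to the inhibitor.

I'll instead make 1,000× stocks for each dose, hold every well at 0.1% DMSO, normalise to vehicle and count viable cells.

As written, the fitted IC50 will probably be too low, overstating potency. Even an inactive compound could give a convincing curve with a midpoint in the tens of nanomolar.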